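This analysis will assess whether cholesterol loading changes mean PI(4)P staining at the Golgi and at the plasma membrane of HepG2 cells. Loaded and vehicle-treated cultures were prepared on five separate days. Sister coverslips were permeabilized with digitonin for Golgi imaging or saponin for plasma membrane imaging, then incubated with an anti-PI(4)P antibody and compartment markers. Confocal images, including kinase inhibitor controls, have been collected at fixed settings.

The two preparations will be analysed as separate outcomes. A combined preparation would have been preferable with recombinant SNAP-P4C, because that probe detects both pools and endosomes in one cell, making a detergent split wasteful. These samples were stained with an antibody, which does require compartment-specific protocols, so the design stands.

Marker channels will define Golgi regions in digitonin images and plasma membrane regions in saponin images. Background will be subtracted from each cell's regional mean, and cells will be averaged by condition and day. For each compartment, we will calculate log₂(loaded/vehicle) for each day and report the mean with a 95% confidence interval across the five days.

An outcome will be interpreted only if its control responds. PI4KIIIβ-IN-10 should lower Golgi staining, and GSK-A1 should lower plasma membrane staining.

Weak signal in the compartment that a protocol was not designed to show is expected and will not be scored. Intensities will not be compared between detergents, and conclusions will concern relative changes in detectable lipid at the population level.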